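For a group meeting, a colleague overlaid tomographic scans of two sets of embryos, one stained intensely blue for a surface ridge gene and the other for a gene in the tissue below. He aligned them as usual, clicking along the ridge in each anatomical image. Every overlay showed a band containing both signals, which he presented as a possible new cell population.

That band is probably an alignment artefact. Intense precipitate conceals the ridge's autofluorescence, spoiling the landmarks. This sends mapped ridge signal down into its neighbour, instead of outward to leave the gap one might predict. Consistency offers no reassurance, since all the ridge specimens were stained alike.

He should stain fresh embryos for the ridge gene using fluorescent tyramide, without glutaraldehyde, and remap them. Limited evidence suggests that this lessens false overlap, and markers of adjacent, separate tissues will reveal what remains. Overlays still cannot reliably separate contiguous layers, so a new population requires double labelling within one embryo.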